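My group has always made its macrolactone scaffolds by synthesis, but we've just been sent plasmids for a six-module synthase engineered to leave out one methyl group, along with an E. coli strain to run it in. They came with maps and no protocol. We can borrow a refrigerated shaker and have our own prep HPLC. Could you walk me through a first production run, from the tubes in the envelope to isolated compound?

Run a small pilot first, expecting a few mg/L or less. I'm assuming a DEBS-type system with T7 promoters and a malonyl-specific acyltransferase swap.

1. Ask the sender for their conditions, the parent plasmids and a standard. Confirm the strain supplies Sfp to activate the synthase, as BAP1 does, and that methylmalonyl-CoA supply genes, usually pccAB, are included. Request matBC (malonate import and activation) if absent, since scarce malonyl-CoA can leave you making mostly the methylated parent.
2. Streak the strain. Dissolve dried plasmids in 20 to 50 µL water, propagate in DH10B and sequence them completely.
3. Cotransform by electroporation, select with all antibiotics and freeze glycerol stocks.
4. Dilute overnight cultures from three colonies 1:100 into 50 mL selective LB. Grow at 37 °C and 200 rpm to an OD600 of 0.6.
5. Cool to 20 °C before inducing, since these proteins fold poorly when warm. Add 0.1 mM IPTG, 10 to 20 mM sodium propionate and, with matBC, 20 mM neutralised sodium malonate, then shake for three to five days. Include flasks without malonate to check that it helps.
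6. Centrifuge, extract the supernatant with ethyl acetate and look by LC-MS for both the parent mass and your product, 14 Da lighter, against a plasmid-free control.
7. Scale the best clone and feed according to desmethyl titre, using 500 mL per 2 L flask.
8. Extract, pass through silica and purify on C18 with water/acetonitrile. UV absorbance may be weak, so track fractions by MS or stained TLC, then confirm by NMR.

If nothing appears, run the parent synthase. Production there points to the engineered module or its malonyl-CoA supply, while failure of both points to expression or precursor supply.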